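When does "inactive" mean "incompletely tested"? A drug that blocks unsaturated fat synthesis can fail against the yeast *Cryptococcus* in room air but inhibit it in the carbon dioxide found in tissue, possibly because the membrane changes. Leaving out one feature of the real environment can erase a real effect.

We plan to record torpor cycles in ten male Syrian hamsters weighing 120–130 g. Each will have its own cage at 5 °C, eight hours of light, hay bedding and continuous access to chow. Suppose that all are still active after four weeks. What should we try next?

This test also reproduces only part of the natural setting, so a response needing the remainder will be underestimated.

| Yeast assay | Hamster study |
|---|---|
| Drug | Cold and short days |
| Room air | Constant food |
| Carbon dioxide | Scarcity |
| Useful drug discarded | Capable animals rejected |

Unlike a change of gas, this added challenge can endanger animals, so it needs approval and daily breathing checks.

Reduce the food, which is a strong trigger in Syrian hamsters. Otherwise, expect a total wait near three months. These animals will already have the three weeks of acclimation that sustained cycling appears to need. Confirm that they still weigh 115–135 g, since those above 140 g often hibernate poorly. Take away stored food, then offer 10 g, 5 g the following day and 3 g daily thereafter. Expect onset about ten days after the reduction begins.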